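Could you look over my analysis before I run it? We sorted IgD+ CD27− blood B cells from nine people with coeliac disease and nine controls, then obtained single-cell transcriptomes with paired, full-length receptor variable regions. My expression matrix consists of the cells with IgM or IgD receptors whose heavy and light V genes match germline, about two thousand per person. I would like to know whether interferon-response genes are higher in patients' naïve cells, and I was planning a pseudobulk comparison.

Your pseudobulk plan is appropriate. I would hesitate if surface staining were your only evidence of identity. Memory cells can enter that gate at rates that vary with disease and create apparent expression changes. Estimates of this differ between laboratories, which is why people should check their own receptors.

You already have that check for every cell. Your matrix contains only unswitched, unmutated cells, so the mutated memory cells that cause the concern are absent. Resorting with CD20, CD21 and CD24 would only cost you material.

1. Apply your routine filters for doublets and damaged cells.
2. Sum raw counts by donor, giving nine replicates per group.
3. Fit disease status in edgeR or DESeq2, including batch and relevant donor characteristics.
4. Test an interferon gene set chosen in advance, and plot donor scores to see whether the shift is consistent.
5. State the surface and receptor criteria in your methods.

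You can report a consistent increase as higher interferon-response expression in naïve B cells, as defined by those criteria.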